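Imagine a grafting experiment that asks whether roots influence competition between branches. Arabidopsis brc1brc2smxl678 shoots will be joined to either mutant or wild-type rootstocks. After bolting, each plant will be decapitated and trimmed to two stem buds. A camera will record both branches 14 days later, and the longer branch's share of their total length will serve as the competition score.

Photograph and measure both branches every day, and plot one length against the other for each plant.

Question 1. What would the last photograph miss?

It would miss the order of growth. In brc1brc2smxl678 stem explants, the leader can be seen to stop and its partner to take over within 10 days, with the score remaining intermediate. Rooted grafts need not behave like explants, but the same sequence would hide their early dominance too.

Question 2. How are the plots read?

Put top length on the vertical axis and bottom length on the horizontal axis, then link consecutive days. Travel along the diagonal means both branches are extending. Travel along an axis means one dominates. An axis run that swings toward the diagonal means the second branch has taken over.

Question 3. What should the rootstock comparison contain?

Give the percentage of plants with an actively growing bud, and score only those. If no takeovers appear, use the day 14 scores. Otherwise, show the trajectories with the scores, and do not credit a rootstock with weakening competition because its score is low.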